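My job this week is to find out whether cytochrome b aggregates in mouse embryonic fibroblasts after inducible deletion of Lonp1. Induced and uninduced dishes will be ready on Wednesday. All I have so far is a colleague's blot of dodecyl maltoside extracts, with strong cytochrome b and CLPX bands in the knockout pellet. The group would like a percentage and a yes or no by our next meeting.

Before quoting a percentage, I need to know how firmly that material is held. Gentle extraction can overstate aggregation of a membrane protein like cytochrome b. Sonication may free most of it while leaving matrix aggregates intact, so I need two numbers per condition.

On Wednesday I'll extract at 2 mg/mL in 1.5% dodecyl maltoside with protease inhibitors for 30 minutes on ice, take input, and divide the lysates. The deciding step comes ahead of the centrifuge: one tube of each pair receives eight 5-second sonication pulses, kept cold. Everything then spins for 10 minutes at 20,000 × g and 4°C. After washing twice with PBS, I'll shake each pellet for an hour in its original volume of buffered 8 M urea plus 1% SDS. I'll blot matching volumes, calculate pellet/(pellet + supernatant), and check totals against input.

With so little evidence across proteins, I'll trust the run only if knockout CLPX remains insoluble and SOD2 and VDAC dissolve. A surviving knockout excess supports a yes. A released excess gets reported as detergent-insoluble but sonication-sensitive, with loose aggregates still possible.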